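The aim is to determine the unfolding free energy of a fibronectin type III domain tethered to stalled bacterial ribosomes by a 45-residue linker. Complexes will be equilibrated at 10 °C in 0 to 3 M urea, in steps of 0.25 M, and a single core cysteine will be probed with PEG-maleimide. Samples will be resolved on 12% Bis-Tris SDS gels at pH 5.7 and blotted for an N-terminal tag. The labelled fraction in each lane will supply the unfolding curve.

Quantification boxes will be positioned lane by lane, because peptidyl-tRNA can run lower after incubation at intermediate urea concentrations, despite SDS, and escape a fixed box. To locate it, we will run a series without PEG-maleimide, alongside portions digested with RNase A after incubation. If digestion levels the bands at the free-chain position, we will attribute the shift to the attached tRNA and will not treat it as unfolding or cleavage. Otherwise, we will investigate incomplete digestion, proteolysis and gel distortion. As the effect is known from one protein system, these controls will define its extent here.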